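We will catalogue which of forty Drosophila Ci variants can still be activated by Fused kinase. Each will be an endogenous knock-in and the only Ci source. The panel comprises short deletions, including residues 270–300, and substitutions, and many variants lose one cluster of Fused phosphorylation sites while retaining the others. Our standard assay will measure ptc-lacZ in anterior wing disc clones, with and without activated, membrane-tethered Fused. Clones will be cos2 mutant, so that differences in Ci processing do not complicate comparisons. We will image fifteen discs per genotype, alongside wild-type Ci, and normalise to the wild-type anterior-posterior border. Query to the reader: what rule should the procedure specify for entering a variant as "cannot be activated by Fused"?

The natural criterion is a failure of ptc-lacZ to rise when activated Fused is added. Endogenous knock-ins remove overexpression and competing wild-type Ci as concerns, and border normalisation controls staining differences. Fifteen discs should resolve a substantial response, provided discs are the replicates and absence is judged by a confidence limit, since a nonsignificant increase proves little.

A flat response also needs a usable baseline. Deleting residues 270–300, near the Suppressor of fused binding region, might release inhibition and leave Ci almost fully active without Fused. Conversely, an unstable or transcriptionally dead variant would be silent for unrelated reasons. The planned measurements without Fused expose both cases, which are uninformative about activation.

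The cos2 background is the harder issue. It removes processing differences, but Cos2 also binds both Fused and Ci and can bring kinase and substrate together. Membrane tethering bypasses the need to activate Fused upstream, without necessarily replacing that scaffolding. Wild-type Ci, with every phosphorylation cluster available, might respond adequately despite inefficient phosphorylation. A variant relying on its remaining clusters might respond only when Cos2 is present. The wild-type control would then pass while the variant was falsely catalogued, and many members of this panel carry exactly that risk.

Positive responses in cos2 clones therefore stand, whereas negatives need testing with Cos2 present. Anterior smo mutant clones provide this while excluding endogenous Hedgehog input. Fused can also reduce processing there, so a rise would not prove direct activation, but it would make the categorical negative unsafe.

Enter "cannot be activated by Fused" only when the upper 95% confidence limit of the increase is below 20% of the wild-type increase, both in cos2 clones and on retesting in smo clones retaining Cos2. Enter variants already maximal or silent in cos2 clones without Fused, and still unresponsive, as indeterminate. Dependence on Cos2 is unproven, but plausible enough that cos2 clones alone cannot justify the label.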